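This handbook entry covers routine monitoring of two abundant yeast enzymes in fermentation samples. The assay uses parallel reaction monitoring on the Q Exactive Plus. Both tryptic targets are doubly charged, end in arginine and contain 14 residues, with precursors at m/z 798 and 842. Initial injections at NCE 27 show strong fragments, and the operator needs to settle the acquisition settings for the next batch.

The energy that gives the most fragment signal depends on peptide size. Short, doubly charged, arginine-terminated peptides near m/z 400-460 cleave so easily that they usually favor a direct collision energy of 10-12, about half the converted default. These targets have 14 residues and lie far above that range, so the customary setting is reasonable.

1. Keep NCE 27. Longer peptides often gain little from tuning, and these already give strong signals.
2. Enter the value as NCE. A converted direct energy cannot be assumed to behave identically.
3. Inspect the fragments in a fermentation digest and select a clean quantifier for each peptide. The most intense ion may overlap with background.
4. Inject that digest in triplicate and check areas and qualifier ratios. This confirms that the measurement is repeatable and specific.
5. Run the batch if those checks pass. Should more sensitivity be needed later, compare direct energies around 25-28 with the default. That range has only sparse support, so change the assay only if your own signal improves.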